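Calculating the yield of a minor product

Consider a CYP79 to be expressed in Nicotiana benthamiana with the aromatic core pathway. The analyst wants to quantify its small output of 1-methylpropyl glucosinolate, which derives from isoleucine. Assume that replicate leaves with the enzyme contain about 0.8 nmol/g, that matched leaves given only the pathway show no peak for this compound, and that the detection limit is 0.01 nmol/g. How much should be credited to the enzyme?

The usual calculation takes the control mean away from the sample mean. In this system it can mislead when the control itself contains the product at a level near the sample's. An active CYP79 can eliminate such background, so the analyst ends up deducting material that is no longer there and may lose a weak activity altogether.

In the present example, the control contains no detectable 1-methylpropyl glucosinolate. Any amount hidden below the detection limit would be at most about one percent of the sample reading, and its survival or disappearance makes no practical difference. The low yield is no obstacle, because the possible error is set by the size of the background for that same compound. Traces of other glucosinolates in the control do not enter this calculation.

Ordinary subtraction therefore applies, with nothing to deduct. List the control as not detected, state the detection limit, and credit the enzyme with about 0.8 nmol/g under the aromatic core pathway, giving the standard error from the replicate leaves.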